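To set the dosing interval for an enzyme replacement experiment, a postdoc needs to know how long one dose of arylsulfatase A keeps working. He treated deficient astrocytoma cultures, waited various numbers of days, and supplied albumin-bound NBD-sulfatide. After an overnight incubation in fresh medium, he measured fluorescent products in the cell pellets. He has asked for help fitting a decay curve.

That curve could make the enzyme seem exhausted too early, because pellets miss the largely exported products and albumin supplies little substrate. He should rerun the series, giving each 35 mm dish 5 nmol NBD-sulfatide dissolved in 1.5 µL methanol and mixed with 1.5 µL FuGENE HD. This positively charged carrier should load three to four times more of the negatively charged lipid, a lightly tested gain worth verifying against albumin. He should pulse for 6 hours, wash, chase for 18, and fit the curve to chromatographically separated products from the chase medium.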